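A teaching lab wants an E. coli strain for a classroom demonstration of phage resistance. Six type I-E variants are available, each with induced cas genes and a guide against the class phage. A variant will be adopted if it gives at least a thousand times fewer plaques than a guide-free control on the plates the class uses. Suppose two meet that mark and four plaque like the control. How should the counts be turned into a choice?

Begin with how a plaque arises. One phage particle infects a cell, its progeny infect the neighbours, and repeated cycles produce a visible patch. Each plaque therefore counts one particle that succeeded on that lawn.

Let the stock contain T particles per millilitre. Plating a volume V at dilution d, written as a fraction, delivers T × V × d particles. If each has probability p of founding a plaque, the expected count is N = T × V × d × p.

Dividing by the amount plated gives the apparent titre, N / (V × d) = T × p. The true value of T is unknown, but it is the same on every lawn that receives the same stock. Dividing a variant's apparent titre by the control's cancels T and leaves p(variant) / p(control). This is the efficiency of plating, and its reciprocal is the fold protection.

A ratio near one means that plaques form as readily as on the control. Trouble arises when that is taken to mean that a variant cannot interfere at all, since a weakened E. coli type I-E variant can give no plaque protection and still restrict a target plasmid. Here, though, the requirement is a thousandfold loss of plaques with this phage on these plates. The assay measures exactly that property. A variant that plaques like the control fails the requirement whatever weak activity it retains, and whatever the reason that activity fails to stop plaques.

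The ordinary procedure follows directly. Plate tenfold dilutions of one stock on each variant and the control, count plates with well-separated plaques, and calculate each apparent titre. For a lawn with no plaques, use one plaque at the least diluted plating to set an upper bound. Divide by the control titre and accept ratios of 0.001 or lower.

Set aside the four unprotected variants, and use whichever of the other two has the lower efficiency of plating.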